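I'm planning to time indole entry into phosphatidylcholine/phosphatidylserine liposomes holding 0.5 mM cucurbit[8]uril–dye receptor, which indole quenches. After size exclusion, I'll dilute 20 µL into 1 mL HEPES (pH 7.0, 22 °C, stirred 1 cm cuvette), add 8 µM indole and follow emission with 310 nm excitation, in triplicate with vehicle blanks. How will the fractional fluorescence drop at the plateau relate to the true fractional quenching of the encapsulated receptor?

The fractional drop, corrected against your vehicle blank, should closely match the true fractional quenching of the encapsulated receptor.

The main thing that could separate them is an inner filter effect. If indole absorbed the excitation light, fluorescence would fall without any binding, and you would overestimate quenching. But indole absorbs mainly around 270 to 290 nm and has almost no absorbance left at 310 nm. Even allowing a generous rough extinction coefficient of 100 M⁻¹ cm⁻¹, 8 µM in a 1 cm cell gives an absorbance of 0.0008, which removes about 0.1% of the light at the cuvette centre. That same weak absorption means indole adds very little fluorescence of its own.

The receptor's 0.5 mM concentration applies only inside the liposomes. They enclose a small fraction of the sample volume and are diluted about fiftyfold, so the cuvette average is roughly micromolar or lower and the sample remains optically dilute. Attenuation by liposome scattering is the same before and after addition and cancels in the ratio. Size exclusion removes the external receptor, so the responding signal comes from inside, and the vehicle runs account for dilution and drift.

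You can therefore take 1 − F(plateau)/F(vehicle), using time-matched readings, as the fractional quenching at 8 µM indole. A 40% drop means the encapsulated receptor's emission has been quenched by about 40%.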